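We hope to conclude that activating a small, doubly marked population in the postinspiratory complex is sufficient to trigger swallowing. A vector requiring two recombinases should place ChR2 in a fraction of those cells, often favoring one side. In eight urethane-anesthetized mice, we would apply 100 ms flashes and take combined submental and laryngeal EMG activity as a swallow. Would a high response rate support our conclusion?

The partial, one-sided expression is what matters here. Under urethane, such mice can answer light with a reversed response in both muscle groups, so a high rate alone would not support the claim.

The right test follows from how the signals arise. A swallow is a motor sequence that runs its course once triggered, reaching its submental peak at time S and its laryngeal peak at a later time L. Hence L − S is positive, and duration D stays roughly constant as pulse length P increases. In the lookalike, the larynx peaks first and activity follows the light. Hence L − S is negative, and D rises with P.

Both responses satisfy a rule that asks only for two active channels. That rule discards the sign of L − S, and fixing P at 100 ms makes the slope of D against P unmeasurable.

Restore both by using pulses of 40, 80, 120, 160 and 200 ms and timing every response. Report those with negative lag and rising duration separately as ambiguous, and rest the sufficiency claim on those with positive lag and steady duration.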